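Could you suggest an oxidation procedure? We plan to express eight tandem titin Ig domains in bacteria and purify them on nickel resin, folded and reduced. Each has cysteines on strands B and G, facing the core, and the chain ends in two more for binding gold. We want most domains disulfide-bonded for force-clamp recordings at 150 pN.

Start from where those B and G cysteines are: you are treating the outside of an object to change its inside. Whatever lies between can limit the response, and a generous incubation doesn't guarantee entry. Nematode larvae, for instance, can stain falsely negative when their cuticle keeps antibodies out, and the digestion needed to admit them differs between strains for unknown reasons.

Your barrier is probably the fold itself. Hydrogen peroxide readily oxidizes exposed thiols, but buried titin pairs stay mostly reduced even after three days at 0.3%. You would spend your recordings largely on domains without the bond.

What works, as a matter of experience with these proteins, is copper catalysis. Remove reductants and chelators, especially EDTA, and incubate overnight with 1 mM CuCl₂ and 0.3% peroxide. Compare aliquots at 4 °C and room temperature, since some domains may need warming. Judge them by the share of unfolding steps shortened from about 26 nm to 6 nm.

Before pulling any aliquot, give it 20 mM TCEP for 30–60 minutes on ice, followed by size exclusion. That restores the terminal thiols for gold attachment and leaves well-buried disulfides intact.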